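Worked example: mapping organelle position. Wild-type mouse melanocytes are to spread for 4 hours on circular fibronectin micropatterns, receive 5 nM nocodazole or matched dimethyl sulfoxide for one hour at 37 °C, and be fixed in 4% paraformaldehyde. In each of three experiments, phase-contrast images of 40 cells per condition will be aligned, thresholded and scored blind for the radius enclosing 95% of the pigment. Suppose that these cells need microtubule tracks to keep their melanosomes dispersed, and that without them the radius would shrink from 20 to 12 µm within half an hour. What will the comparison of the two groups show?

I'll follow the pigment, starting with cells that have spread for four hours and dispersed it to about 20 µm. For that radius to fall to 12 µm, the tracks must actually disappear. An hour is long enough once they have gone, so the question is what 5 nM nocodazole does to them.

The drug enters cells readily, but its affinity for tubulin is roughly in the high nanomolar to micromolar range. At 5 nM it should occupy only around a percent of the tubulin or less. Cells can accumulate bound drug from the medium, but that doesn't raise the free concentration, and binding to serum protein can only lower it. Such doses can dampen growth and shortening at microtubule ends while leaving the polymer largely intact. Stripping an interphase network usually takes about 1 to 10 µM, hundreds to thousands of times more. Most tracks will therefore remain, and motors can still carry melanosomes along them.

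Next, paraformaldehyde fixes the melanosomes about where they are, and insoluble melanin neither washes out nor fades appreciably. Thresholding could miss faint peripheral granules or undercount overlapping ones, and the 95% radius is sensitive to a few stragglers. Those effects could blunt a small shift, but are unlikely to erase an 8 µm retreat. The effect is lost at the dosing step, and phase contrast won't reveal the surviving microtubules.

I expect both groups to measure close to 20 µm, with little or no difference, even though these cells do need microtubules. Reading that as microtubule independence would be a false negative. I would check whether 5 µM was intended, use about 5 to 10 µM for the hour, and confirm network loss by tubulin staining. Only then should the treated radius approach 12 µm.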